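Slice open a chickpea root nodule, and a pink centre ordinarily means that symbiotic bacteria live inside. Yet plants given the hormone cytokinin can make uninfected swellings that also turn pink, through an unidentified pigment. Scoring those plants by colour overcounts infection.

Likewise, in nematodes fed a fluorescent fatty acid, the brightest spots are gut granules in ordinary late larvae. In newly dormant daf-2 mutants they are mostly fat droplets, possibly because these animals stockpile fat. The chemistry differs, but each sign stops identifying one thing when the circumstances change.

Bear these cases in mind when booking a sort with us.

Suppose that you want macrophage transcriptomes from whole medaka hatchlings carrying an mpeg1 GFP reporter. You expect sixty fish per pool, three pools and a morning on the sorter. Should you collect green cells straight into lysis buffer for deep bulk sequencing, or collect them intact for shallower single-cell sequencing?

Green is your equivalent of the pink centre or the bright spot, and a whole animal offers many cell types that might share it. In zebrafish only five days old, metaphocytes, dendritic-like cells, NK-like cells and neutrophils all express mpeg1.1. Their fluorescence is real, so our autofluorescence gates retain them. For medaka this is a suspicion, but if it holds, bulk sequencing would assign their genes to macrophages.

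A doubtful nodule can still be sectioned, whereas a lysate has no cells left to inspect. We therefore recommend the single-cell route. Identify clusters using several genes each, including the medaka counterparts of epcam, flt3, eomesa and mpx, and sum macrophage counts separately for each pool. Move to GFP-only bulk sorts only if essentially all the green cells prove to be macrophages.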